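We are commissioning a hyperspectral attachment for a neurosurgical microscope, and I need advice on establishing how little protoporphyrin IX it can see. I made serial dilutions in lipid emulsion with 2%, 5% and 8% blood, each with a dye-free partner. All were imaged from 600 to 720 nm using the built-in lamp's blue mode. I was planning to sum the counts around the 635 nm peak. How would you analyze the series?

Summing counts mixes your signal with a variable background, so use a spectral fit. Begin by plotting the dye-free spectra. Although autofluorescence declines here, blue mode is filtered white light, and reflected leakage can turn the total upward even after calibration. Forbidding that rise would widen your errors and probably understate the weakest dilutions.

Model each spectrum with nonnegative protoporphyrin and photoproduct references, plus b₀ + b₁(λ − 660)/60. Above all, permit positive and negative b₁; leave b₀ free too. Elaborate the baseline only if blanks or shiny spots show patterned residuals. The size of the bias from a falling-only baseline is unmeasured, but you can estimate it by adding known signals to your blanks and fitting both ways.

For each pixel, multiply (AᵀA)⁻¹ by the residual variance, where A holds the model columns. The square root of the protoporphyrin diagonal entry is its standard error. Accept amplitudes above roughly four standard errors, corresponding to 99.99% confidence.

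Report the lowest dilution with contrast-to-noise above three against its partner, separately for each blood level, and cross-check with a contact probe.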